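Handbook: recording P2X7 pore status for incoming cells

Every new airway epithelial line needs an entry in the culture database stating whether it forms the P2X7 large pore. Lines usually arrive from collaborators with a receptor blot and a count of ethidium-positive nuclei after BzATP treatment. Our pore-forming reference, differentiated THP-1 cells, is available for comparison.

1. Assay ethidium and the larger TO-PRO-3 in parallel in both cultures, because cells can equal the reference's ethidium count without passing bigger molecules.
2. Include vehicle, BzATP, and BzATP plus selective antagonist to establish background and receptor dependence.
3. Acquire images seconds apart for at least 20 minutes and compare onsets, since final counts miss late starts.
4. Check that the reference admits both dyes, or exclusion is uninterpretable.
5. Enter "large pore supported" only for antagonist-sensitive uptake of both. For ethidium alone, enter "ethidium-permeable, large pore undetected" and list the conditions.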